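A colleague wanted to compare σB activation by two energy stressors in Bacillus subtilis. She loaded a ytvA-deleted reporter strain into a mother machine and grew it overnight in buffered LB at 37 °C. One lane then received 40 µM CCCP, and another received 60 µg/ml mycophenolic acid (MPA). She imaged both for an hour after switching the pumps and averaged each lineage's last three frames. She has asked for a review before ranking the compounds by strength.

These data cannot rank the compounds, because the recording ends hours before the MPA response levels off. At these doses, CCCP reaches half-maximal fluorescence in about 20 minutes and then fades, while MPA needs about 190 minutes and stays high. The likely reason is that CCCP blocks ATP production directly, whereas MPA works through guanine nucleotide depletion. A shared early endpoint makes a slow inducer look weak.

She should repeat the run, imaging every 10 minutes for at least 10 hours after the drugs reach the cells. Dye will reveal the tubing delay, which could have consumed most of her original hour.

For MPA, she should calculate (mean signal − baseline)/(maximum − baseline) and find where it stays above roughly 0.9. Six to eight hours is a reasonable expectation, but it is extrapolated, so her own trace must decide. She should average four to six frames on that flat stretch and subtract each lineage's pre-stress baseline. CCCP should be scored at its brief peak, with DMSO and ΔrsbP lanes checking the specificity of both responses.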